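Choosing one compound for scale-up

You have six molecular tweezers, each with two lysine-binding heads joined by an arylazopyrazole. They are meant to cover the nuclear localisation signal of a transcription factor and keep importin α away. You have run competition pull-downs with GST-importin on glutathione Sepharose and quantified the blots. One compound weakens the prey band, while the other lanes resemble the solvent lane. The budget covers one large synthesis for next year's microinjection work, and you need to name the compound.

Likely problem: The blots may be selecting the compound that sticks least to the resin. Tweezers of this type can adsorb to glutathione Sepharose, which could deplete them or tether prey to the beads. Either would make a real inhibitor look inactive.

Check: Mix bait-free beads with prey and each compound, then wash. Lasting yellow colour or extra retained prey invalidates that compound's pull-down. Keep the compound in contention.

Remedy: Postpone the synthesis and compare all six by fluorescence anisotropy.

1. Order a Cy5-labelled peptide spanning the signal, and use about 50 nM in PBS.
2. Titrate importin to saturation to obtain the uninhibited KD.
3. Preincubate fresh peptide with each compound at the same soluble concentration, initially 20 µM. Test E (520 nm light) and Z (365 nm) separately. The compound goes in first because it may fail to displace a tight complex. Keep timing constant and watch for drift.
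4. Add importin from a stock containing matching peptide and compound concentrations.
5. Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F is total peptide, x is total importin, and r0 and rmax are the starting and saturated anisotropies.
6. Divide each apparent KD by the uninhibited value. Scale up the compound with the largest reproducible ratio, and drop any that match solvent. The ratio is neither an IC50 nor a Ki.

If a curve never levels off, extend it and compare confidence intervals, counting unresolved compounds as tied. Record total intensity, run free dye and check for aggregation, since quenching alone does not show competition.

Limits: Evidence for this approach is narrow, and it detects inhibitors better than it orders them. Confirm with full-length protein, using pull-downs only for compounds that pass the bead check. Activity in cells still needs its own test.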